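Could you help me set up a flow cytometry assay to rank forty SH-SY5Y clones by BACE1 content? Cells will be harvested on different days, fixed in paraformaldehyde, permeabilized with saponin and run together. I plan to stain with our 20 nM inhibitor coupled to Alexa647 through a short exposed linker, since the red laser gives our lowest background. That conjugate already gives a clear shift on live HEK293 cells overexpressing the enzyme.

Settle the dye before fixing all those clones. On a small inhibitor, the fluorophore participates in binding and can alter potency by two orders of magnitude despite an exposed linker. An Alexa647 probe can pass your live-cell check and still leave fixed clones looking uniformly negative.

Make an Alexa488 version, since a sulfonated rhodamine is a better first bet than this cyanine. That preference is not established across inhibitors, so measure both conjugates and the parent in one potency assay, with probe-only wells, and confirm binding independently. Favor high occupancy, c/(c + Kd) at free probe concentration c, over a quiet detector.

Pilot on one fixed, permeabilized clone using 100 to 300 nM for 15 minutes at room temperature. Titrate for the best separation from cells preincubated with about 2 µM unlabeled inhibitor, and confirm that knockout cells lose the shift. Run an unfixed, permeabilized aliquot too. If only that one shifts, try staining each harvest before fixation.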